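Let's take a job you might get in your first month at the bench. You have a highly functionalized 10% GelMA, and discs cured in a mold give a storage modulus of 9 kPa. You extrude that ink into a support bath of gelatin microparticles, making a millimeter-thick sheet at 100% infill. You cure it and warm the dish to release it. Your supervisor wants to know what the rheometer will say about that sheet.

Your answer should be about half a kilopascal. Divide the cast modulus by 15 to 20, which here gives 450 to 600 Pa, and call it an order-of-magnitude figure that could be lower still.

Many of you would have allowed for a little dilution and a few voids, and landed near 3 kPa. Why is that so far off? Infill tells you only where the nozzle traveled. Bath particles probably get caught in the ink and then melt away, leaving holes all through it. The loss can exceed anything you would get by changing supplier or degree of functionalization.

Now, that divisor rests on narrow evidence, so check it. Print about three independent batches, remove the bath, and run them beside castings of the same ink at 37 °C, 1% strain and 0.1 rad/s. From then on, use your own ratio.

Expect the prints to swell about twice as much, too. But please don't square that two and announce a fourfold loss. Doubled swelling can accompany a drop of well over tenfold.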